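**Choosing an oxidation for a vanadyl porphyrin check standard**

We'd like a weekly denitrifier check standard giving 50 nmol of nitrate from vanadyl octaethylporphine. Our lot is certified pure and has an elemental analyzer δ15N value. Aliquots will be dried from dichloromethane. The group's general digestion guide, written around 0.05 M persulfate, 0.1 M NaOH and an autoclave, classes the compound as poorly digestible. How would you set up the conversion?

**Best answer**

Nitrogenous impurities would be the usual worry with a pigment standard, but your certified lot takes care of that.

I would question the label "poorly digestible", which turns the performance of a single formulation into a trait of the molecule. If a reagent gives out before the job is done, the sample tends to get the blame, and people then devise ways to soften up the sample.

Your guide supplies only about as much hydroxide as its persulfate consumes on decomposing. Accepting its verdict would steer you toward six hours of UV every week, with extra solvent adding nitrogen to your blank.

This standard doesn't need that. Persulfate in 0.5 M NaOH turns nearly all its nitrogen into nitrate straight from the dried film. Insufficient base is the likely, though unproven, reason for its reputation.

Use 1.35 g of recrystallized potassium persulfate and 2.0 g of NaOH per 100 mL. Dry 12.5 nmol of pigment in a combusted vial, add 1 mL, cap tightly, and autoclave for 55 minutes at 120°C with blanks. Look for about 50 nmol of net nitrate and a δ15N within about 0.4‰ of your elemental analyzer value.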